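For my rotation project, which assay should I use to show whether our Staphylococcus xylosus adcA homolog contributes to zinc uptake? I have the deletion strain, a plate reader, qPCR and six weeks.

Run growth curves of the parent and deletion strain across a titration of the chelator TPEN, with zinc add-back. It's cheap and fits six weeks, and qPCR can then tell you whether the mutant is more zinc-starved even if it grows normally.

- In week one, find the dose. Try twofold steps from about 1 to 100 µM TPEN in a single batch of TSB, with matched solvent controls. Inoculate washed cells at OD600 0.01 in 200 µl and read every 15 minutes for 24 hours, shaking at your usual temperature. Use plasticware, since glass sheds zinc, and follow up with finer steps because the useful window can be narrow.
- In weeks two and three, compare the strains at two or three doses on three separate days, using area under the curve. Add zinc sulfate at and below the TPEN concentration, with manganese and iron in parallel. Zinc can rescue simply by saturating TPEN, so the mutant's extra sensitivity is your key result.
- In weeks four and five, measure a Zur-regulated transcript, such as the zinc-independent rpsN paralog if present, against two stable reference genes. Harvest at matched OD under mild limitation. Induction at a lower TPEN dose in the mutant suggests it has less available zinc.

Start building a complementation plasmid now, with an empty vector control, because restoring growth ties the defect to your gene and transformation may be the slowest step. Keep week six for that test.

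Also search the genome for other zinc importers and binding proteins. In S. aureus, the Cnt system can mask loss of adcA, so normal growth wouldn't rule out a role. If TPEN hits both strains equally, try Chelex-treated medium with the other metals, including magnesium and calcium, restored.

These assays support a role in zinc acquisition indirectly. If you have an ICP-MS core, send EDTA-washed pellets from mildly limited cultures to measure cellular zinc itself.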